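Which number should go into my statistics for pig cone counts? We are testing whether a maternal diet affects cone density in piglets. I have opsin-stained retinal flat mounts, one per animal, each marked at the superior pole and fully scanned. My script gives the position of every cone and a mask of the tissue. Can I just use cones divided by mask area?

Dividing by each mask's area is the standard choice, but it lets your dissection influence the answer. Pig cones are densest in the visual streak and sparser peripherally. Trim more edge from a retina and its mean goes up while its total goes down, with no biological change. If one diet group gets trimmed more, you can create or conceal an effect.

Use a single anatomical window for all your piglets:

1. Convert masks and cone positions to distance from the optic disc and angle from superior, in the same units throughout.
2. Close the relief cuts by dividing each mask into thin rings, ordering by angle and deleting the empty pixels in the cuts. Write each ring as a centered row, with cones following their pixels. Treat folds and holes as missing, without closing them.
3. Register everything at the disc and retain the positions found in every mask.
4. Calculate each animal's cones per unit area in that window.

Give your original figure alongside. If the diet effect weakens within the window, suspect uneven tissue recovery, although a real effect confined to the discarded edge would also disappear. With essentially complete mounts, the restriction should make little difference to the comparison.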